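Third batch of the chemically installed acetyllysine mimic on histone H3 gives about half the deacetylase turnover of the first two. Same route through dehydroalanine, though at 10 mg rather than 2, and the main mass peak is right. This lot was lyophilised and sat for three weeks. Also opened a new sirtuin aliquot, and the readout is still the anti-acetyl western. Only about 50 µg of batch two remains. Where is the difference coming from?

My first suspect is the new sirtuin aliquot, followed by aggregation after lyophilisation. A western can also produce a twofold difference by itself.

Run batches two and three against the new aliquot and another, ideally proven, using fresh NAD. Duplicate three-point time courses at 0.5 µg per lane use only 6 µg of batch two. Normalise to total H3 and each batch's time zero, within the blot's linear range.

If the deficit follows the enzyme, replace it. If it follows batch three, dissolve that in 6 M guanidine, desalt, spin and requantify, which addresses aggregates and residual reagents. Should it stay slow, repeat the MS for thioether oxidation (+16 Da). A lower plateau despite fresh enzyme suggests more D epimer, so return to parallel 2 mg reactions.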